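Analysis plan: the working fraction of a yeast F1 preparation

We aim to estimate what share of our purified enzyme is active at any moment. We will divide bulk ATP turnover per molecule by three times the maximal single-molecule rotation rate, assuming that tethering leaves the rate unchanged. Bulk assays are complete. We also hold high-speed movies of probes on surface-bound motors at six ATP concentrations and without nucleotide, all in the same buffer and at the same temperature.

Each recorded position combines orbital motion with Brownian motion, drift and localization error. When the orbit is small relative to that noise, a turning probe appears as a blob. Recognizable circles may thus be a small, slow subset of the rotors. If they put Vmax a fifth too low, our working fraction would be a quarter too high, with no warning from Km or the residuals. Adding blobs to an angle analysis would lose turns at false center crossings. Directional spectra will therefore determine both inclusion and speed.

1. We will track all probes, including controls, and exclude tracks that switch probes and pairs identified by brightness or orbit radius.

2. We will compute the two-sided power spectrum of z = x + iy, labeling forward power F and reverse power R.

3. The score will be sum(F − R)/sum(F + R). Sums will start at 10 Hz or 5% of the typical rate, whichever is smaller, and end at half the frame rate.

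4. For pausing probes, a robust piecewise fit of angle will locate the longest interval above one-third of maximum speed.

5. Speed will be the center of a Gaussian fitted to that interval's F − R.

6. Provisional acceptance will require scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian covering at least 80% of the difference spectrum's area.

7. Plots of score against apparent angular speed should be symmetric without ATP and gain one tail with it. We will tighten thresholds until almost no controls pass and mirror them to estimate false positives.

8. Mean accepted speeds will be fitted to Michaelis-Menten kinetics to supply Vmax.

Evidence on the bias's size is limited. We will compare both estimators on clean probes, defined as having at most 2% of points within one-third of the orbit radius, then compare their spectral speeds with those of the remaining rotors. The analysis assumes sustained, mainly unidirectional rotation well below half the frame rate.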